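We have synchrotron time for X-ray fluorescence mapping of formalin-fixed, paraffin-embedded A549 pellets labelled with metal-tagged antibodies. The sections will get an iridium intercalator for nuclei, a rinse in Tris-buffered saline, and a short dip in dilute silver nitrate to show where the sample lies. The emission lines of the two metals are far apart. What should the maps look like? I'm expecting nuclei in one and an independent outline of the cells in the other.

Take the silver dip out before you prepare the beamline sections. On this material, iridium followed by TBS and silver nitrate gives flakes containing both metals, probably because the stains precipitate together. Well-separated emission lines cannot help when both elements really occupy the same deposit.

With your current recipe, expect silver throughout the cells, along with flakes that you could mistake for sample. The iridium map will still show nuclei, but the flakes will appear there too. A convincing outline therefore won't mean that the section is clean.

Get the outline from well-stained cytoplasmic and membrane antibody maps. Rescale each one's 0.5th to 99.5th percentile range to 0–1, average them, and check that the composite covers the pellet. Pair it with iridium for segmentation.

If you can't do without silver, first map four adjacent sections: iridium only, silver only after TBS, both separated by TBS, and both separated by thorough water washes. Overlay the metals, and trust water only if it eliminates flakes that form with TBS. Otherwise, take iridium-stained sections without silver to the beamline.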